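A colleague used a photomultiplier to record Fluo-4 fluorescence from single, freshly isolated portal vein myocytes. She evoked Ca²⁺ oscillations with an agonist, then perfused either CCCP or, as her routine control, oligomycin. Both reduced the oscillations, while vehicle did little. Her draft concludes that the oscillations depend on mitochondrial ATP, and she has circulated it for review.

The conclusion is premature. Oligomycin keeps the respiratory chain reduced, which can generate reactive oxygen species (ROS) and suppress IP₃ receptor-dependent oscillations. CCCP may instead act by depolarizing mitochondria. Much of the apparent ATP effect could thus be oxidative. The first two steps below matter most.

1. Repeat vehicle, 1 µM oligomycin for 20 minutes and 1 µM CCCP, each with and without the mitochondrial antioxidant MitoTEMPO at 10 µM. Record every cell before and after treatment.
2. Measure total ROS and superoxide in parallel cells, because superoxide alone may show nothing. Include pyocyanin as a positive control and N-acetylcysteine as a negative one.
3. Fit an asymmetric least squares baseline to each F/F₀ trace and divide by it. Extract spike amplitude and frequency, and read the slow plateau from the baseline. A stable plateau argues against reduced Ca²⁺ entry.
4. Calculate 1 − after/before and average by animal. Compare inhibition with and without antioxidant directly, using Welch's test for unpaired groups.
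5. Use TMRE to verify that only CCCP depolarizes the mitochondria.
6. If possible, photorelease caged IP₃. A response that survives oligomycin but falls when CCCP is added supports separate mechanisms.

Rescue from oligomycin alone would implicate ROS in its action, and continued spiking with the synthase blocked would argue against her conclusion. Rescue from both drugs would suggest a common oxidative cause. Without rescue, she should confirm that MitoTEMPO prevented the ROS rise, then measure ATP.

The evidence for this mechanism comes from unpressurized arteries at room temperature, without ATP measurements, and other laboratories report mixed results. The target of ROS is also uncertain. She should establish the extent of rescue in her own cells, particularly if she works at body temperature, where ATP may be limiting.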